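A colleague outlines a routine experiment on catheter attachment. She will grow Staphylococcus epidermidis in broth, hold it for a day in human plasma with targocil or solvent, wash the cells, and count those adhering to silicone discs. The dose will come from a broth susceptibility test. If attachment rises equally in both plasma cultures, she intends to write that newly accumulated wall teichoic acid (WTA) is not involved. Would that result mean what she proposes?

The dose comes from growing broth cells, while the conclusion concerns WTA in plasma, which the plan never measures. Equal attachment could mean either that extra WTA is irrelevant or that both cultures still have it.

That ambiguity is real in S. aureus USA300. Over 16 hours in human serum it roughly doubles its WTA without multiplying, and 128 µg/ml targocil leaves D-alanylated WTA above the broth level. In S. epidermidis in plasma, this is a risk to check, as follows.

1. Keep a sample of the starting broth culture. Set up plasma with solvent, plasma with targocil, and plasma with tarocin A1, with drugs present throughout. Tarocin A1 at 64 µg/ml prevents the USA300 rise, so it is a sensible first trial here. Tunicamycin at 128 µg/ml, which also does so, can go in a separate culture.

2. Take viable counts at the start and end, and extract WTA from equal cell numbers of every sample.

3. Run the extracts on a 20% native polyacrylamide gel and stain with 1 mg/ml alcian blue. Assay D-alanine enzymatically in the same extracts.

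4. Compare plasma alone with broth. If WTA has not risen, there is no accumulation to block.

5. Otherwise, calculate (inhibitor − broth)/(plasma − broth) for each drug. A value near zero shows a working block, provided viable counts have not fallen.

6. If WTA is high with targocil but not with tarocin A1, targocil is insufficient at that dose. If it is high with both, neither is validated, and another dose or inhibitor must pass the check.

Even a successful block tests only the added polymer, since WTA carried over from broth could still support attachment. I recommend running the disc assay with whichever drug passes, and writing that the accumulation is dispensable only if attachment still rises with WTA held at its starting level.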